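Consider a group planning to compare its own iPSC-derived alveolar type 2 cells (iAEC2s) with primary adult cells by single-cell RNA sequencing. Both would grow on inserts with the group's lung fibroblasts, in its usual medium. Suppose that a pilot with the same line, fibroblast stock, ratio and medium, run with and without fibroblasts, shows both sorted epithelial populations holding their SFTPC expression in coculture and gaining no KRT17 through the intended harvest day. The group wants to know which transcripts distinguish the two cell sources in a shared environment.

The group should use matched coculture as planned. Sharing feeders becomes a problem when the feeders alter the identity of one population. That happens to SPC2-ST-B2 iAEC2s grown with MRC5 fibroblasts in CK+DCI medium, which lose SFTPC and develop a KRT17-high subset within a week. Such cells must be benchmarked without feeders. Here, however, the pilot covers the actual line, fibroblasts, ratio, medium and duration, and both populations keep their identity. Matching therefore removes a difference in environment without spoiling the comparison.

The work proceeds in five steps.

First, set up both cocultures exactly as in the pilot, using the same fibroblast stock, seeding ratio, matrix and medium. The pilot supports those particular conditions, so this is not the moment to change them.

Second, count backward from the capture date so that each population is harvested at the culture age covered by the pilot. If the faster-growing iAEC2s need less time, plate them later so that both are ready together.

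Third, dissociate the cultures in parallel and sort live, EPCAM-positive cells to exclude the fibroblasts. Do not select on an SFTPC reporter, because the sample should represent all of the epithelium in the well.

Fourth, capture both populations on the same day. Include uncultured type 2 cells from the same primary donors, since culture lowers maturation and immune transcripts in primary cells, and the cultured reference alone would understate the distance from adult tissue.

Fifth, compare cluster composition and gene expression, treating donors and independent cultures as the replicates. Expect the iAEC2s to be more proliferative and less mature, and record any difference in time spent in culture when interpreting the results.

With identity preserved on both sides, the group should grow both populations with its fibroblasts and make that comparison its main analysis.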